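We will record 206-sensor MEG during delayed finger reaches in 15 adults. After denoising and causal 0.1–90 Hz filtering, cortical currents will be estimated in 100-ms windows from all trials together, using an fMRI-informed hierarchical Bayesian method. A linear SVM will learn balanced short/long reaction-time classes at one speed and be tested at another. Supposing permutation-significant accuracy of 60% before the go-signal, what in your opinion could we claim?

The main question is whether anything in the processing could place reaction-time information into pre-go data that did not already contain it.

Source estimation is one candidate, since the hierarchical Bayesian model is fitted to all trials, including those later used for testing. However, it never sees the reaction-time labels, and within a window it applies the same inverse operator to short and long trials. The fMRI prior is also common to both classes. Such an operator can blur, mislocate or reweight a difference present at the sensors, but it has no means of creating one aligned with the labels. Any general optimism from shared fitting should be far smaller than ten percentage points and would also enter the permutation distribution.

Backward leakage from the response is another candidate, because movement fields begin earlier on short trials. Causal filtering cannot move those fields back in time. Provided that the windows end before the go-signal and the denoising does not mix later samples into earlier ones, this route is closed.

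The remaining risk concerns what the predictive signal represents. Alertness, slow fatigue, or residual eye and muscle activity could accompany reaction time at both speeds. Denoising makes a purely peripheral explanation less likely, and pre-go EOG and EMG would check it. Alertness and fatigue are real brain states, so they would limit a specifically motor interpretation while leaving the prediction intact.

The supportable claim is that estimated cortical activity before the go-signal carries modest information about whether the coming reaction will be short or long, and that this information generalises across movement speeds. Assuming the permutation test covers the windows searched, 60% against a 50% baseline is a real, if weak, single-trial prediction. It does not by itself show that the activity causes the reaction-time difference, is specific to motor preparation, or arises exactly where the source model places it.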